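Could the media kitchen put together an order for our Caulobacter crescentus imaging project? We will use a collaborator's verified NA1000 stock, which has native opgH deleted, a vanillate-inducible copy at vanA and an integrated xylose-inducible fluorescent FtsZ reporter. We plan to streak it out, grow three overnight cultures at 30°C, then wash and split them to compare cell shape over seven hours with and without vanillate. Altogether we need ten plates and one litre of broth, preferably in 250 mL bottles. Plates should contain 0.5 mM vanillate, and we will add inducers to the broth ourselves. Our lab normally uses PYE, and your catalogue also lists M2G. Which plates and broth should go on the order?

The medium deserves a moment's scrutiny because OpgH is involved in making osmoregulated periplasmic glucans, so the broth's salts could influence the shape of depleted cells. PYE is dilute, whereas M2G carries more salts and glucose. That makes the phenotype conditional on the medium, but it does not confound a comparison between halves of one culture. Nothing in the stated aim requires defined nutrients, and slower growth in M2G would allow fewer doublings to dilute existing OpgH within seven hours.

PYE does bring some autofluorescence from its yeast extract and peptone. That could trouble a very faint reporter, but the main readout is shape, and induced FtsZ fusions are ordinarily visible in PYE-grown cells. It is insufficient reason to change the laboratory's usual medium.

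Both inducers are also potential food for Caulobacter. Vanillate at 0.5 mM adds little carbon beside that already in PYE, and it is a standard concentration for maintaining expression. Xylose adds some osmolarity, and excess tagged FtsZ can affect division, but both apply to the two arms alike. Vanillate carried over from the overnight cultures is dealt with by the planned wash.

The plates need vanillate to keep OpgH expressed during recovery, and the request provides it. They do not need xylose, since nobody is imaging the reporter at that stage. Antibiotics are unnecessary for brief propagation of a verified stock with chromosomal constructs, and a litre comfortably covers three small overnight cultures, their washes and six imaging cultures.

Order ten PYE agar plates containing 0.5 mM vanillate and four 250 mL bottles of sterile PYE broth without inducers. The request is sound, and I see no substantial reason to doubt that these media will serve.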